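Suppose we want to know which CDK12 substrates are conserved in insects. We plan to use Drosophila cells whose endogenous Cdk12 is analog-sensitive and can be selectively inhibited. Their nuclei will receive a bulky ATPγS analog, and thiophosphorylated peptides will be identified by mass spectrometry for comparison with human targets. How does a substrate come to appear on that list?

A hasty comparison would call every missing substrate unconserved. Yet detection requires enough thiophosphate transfer, whereas inhibition requires only blocking the enzyme. One can therefore succeed while the other fails. This happens with CDK12 in human HCT116 nuclei, where additional analog-sensitive kinase restores detection of the known substrate and multiplies candidates about fourfold.

For flies, where this is unproven, first compare knock-in and wild-type labeling by thiophosphate ester blot after alkylation, with a positive control. If labeling barely exceeds background, or a pilot misses detectable known substrates, express more analog-sensitive Cdk12, verify cyclin K binding, and test hits by inhibition at endogenous levels.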